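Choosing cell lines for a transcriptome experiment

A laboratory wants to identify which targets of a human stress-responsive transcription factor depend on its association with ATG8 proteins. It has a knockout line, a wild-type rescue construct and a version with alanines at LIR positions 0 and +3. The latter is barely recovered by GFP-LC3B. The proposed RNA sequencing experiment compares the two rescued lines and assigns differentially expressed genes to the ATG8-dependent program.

The gene list will mean little unless the mutant has lost ATG8 binding across the family. Two alanines can disrupt LC3B binding while sparing most other paralogs. If those compensate, dependent genes will appear unchanged.

Before preparing libraries, proceed as follows.

1. Construct a second mutant lacking roughly positions −1 through +8, sparing folded domains and localization signals.
2. Express FLAG-tagged wild type and each mutant with GFP alone or GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 or GABARAPL2. Extract nuclei thoroughly, capture GFP, and confirm that each ATG8 recovers p62.
3. Divide recovered FLAG by input FLAG and recovered bait, then express this relative to wild type.
4. Accept a mutant only when all wild-type interactions are reproducibly and strongly weakened, with abundance, localization, turnover and DNA binding intact.

Sequence lines carrying both mutants, so that expression can be related to remaining binding. Prefer the alanine mutant if it qualifies. Support for the deletion comes from a single protein, so verify candidate genes by depleting individual paralogs, which should affect wild-type cells more than deletion cells.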